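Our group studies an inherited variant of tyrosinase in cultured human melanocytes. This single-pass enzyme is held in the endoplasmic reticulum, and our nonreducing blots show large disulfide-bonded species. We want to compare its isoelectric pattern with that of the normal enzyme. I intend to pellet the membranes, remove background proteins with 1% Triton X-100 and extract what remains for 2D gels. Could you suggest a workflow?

Such species can arise when misfolded chains cross-link while still anchored in the bilayer. Removing the lipid with Triton probably lets their anchors stick together, building larger aggregates that can survive focusing buffer and be spun away. Use detergent-free rinses or none, then extract the membranes directly for one hour at room temperature with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Since the sparse evidence comes from yeast, confirm recovery in melanocytes by probing equal fractions of the cleared extract and leftover pellet for tyrosinase.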